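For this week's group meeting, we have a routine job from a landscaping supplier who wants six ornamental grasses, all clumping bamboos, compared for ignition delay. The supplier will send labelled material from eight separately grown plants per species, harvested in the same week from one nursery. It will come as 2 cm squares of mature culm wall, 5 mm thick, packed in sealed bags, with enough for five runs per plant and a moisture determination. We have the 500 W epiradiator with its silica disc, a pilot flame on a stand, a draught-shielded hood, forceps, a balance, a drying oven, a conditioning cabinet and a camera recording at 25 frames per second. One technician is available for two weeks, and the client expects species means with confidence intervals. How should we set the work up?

Six species, eight plants and five runs give us 240 tests. At five to eight minutes each, including cleaning and letting the disc recover, that is at most about 32 hours, so one technician can manage. The plants are our independent replicates, and their common nursery and harvest week make the comparison fair, though specific to that stock.

For a species difference to appear, the pieces have to flame, and the delay has to be long enough to time. Thin grass leaves could flash too quickly to separate, but these are woody blocks 5 mm thick. We would expect tens of seconds or longer, against a frame interval of 0.04 seconds. Charring without flame is possible, though it seems unlikely for reasonably dry culm on a fully heated disc with a pilot. Sealed stems can burst, but cut squares have no closed cavity.

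Moisture could easily outweigh species differences, and sealed bags only preserve whatever the pieces held at harvest. The cabinet deals with that, and such short pieces should dry through their cut ends in roughly a week, which weighing will confirm. The dense outer skin will heat differently from the inner wall, but consistent placement removes that variation. Some difference in curvature and disc contact will remain, so the results describe culm pieces under this exposure, without ranking whole plants for fire safety. None of this calls for a different method.

We'll go ahead with the standard test, conditioning to constant mass in the first week and oven-drying each plant's spare material for moisture. In the second, we'll run five randomised rounds of all 48 plants, placing weighed pieces outer face down on the stabilised disc with the pilot fixed, and timing from contact to sustained flame on video. We'll average within plants and report species means with 95% confidence intervals on seven degrees of freedom, listing any non-ignitions separately.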